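Can adding more sample give you less signal? In rapid Nanopore sequencing, extra DNA extract can produce a poorer library. The buffer that comes with certain extracts reportedly inhibits the preparation, possibly through its sodium azide, so users cap the volume and top up with water.

Protein chemists meet something similar when digesting plasma with an enzyme. Small solutes, possibly salts, depress cleavage, and heavier loading makes matters worse until they are dialysed out. Both measurements depend on the target's surroundings as well as its amount.

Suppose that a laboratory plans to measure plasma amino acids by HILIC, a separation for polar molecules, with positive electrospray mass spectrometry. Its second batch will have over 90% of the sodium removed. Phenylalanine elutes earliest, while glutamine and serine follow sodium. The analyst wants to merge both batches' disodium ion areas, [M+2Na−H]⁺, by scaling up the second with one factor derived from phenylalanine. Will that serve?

Like the buffer and the solutes, sodium hampers detection, here by suppressing ionization. But it also helps form these ions, and the balance differs between compounds. Scaling everything upward could inflate peaks that have already grown, inventing a difference between donors.

Although evidence is limited, desalting can raise the disodium areas of polar amino acids eluting after sodium, probably because they gain more from easier ionization than they lose from scarcer sodium. Decreases appear only among the earliest, least polar ones, including phenylalanine. The analyst should drop the common factor, prepare one plasma pool both ways, and compare each ion's absolute area. Each preparation then needs its own calibration for every compound before concentrations are merged.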